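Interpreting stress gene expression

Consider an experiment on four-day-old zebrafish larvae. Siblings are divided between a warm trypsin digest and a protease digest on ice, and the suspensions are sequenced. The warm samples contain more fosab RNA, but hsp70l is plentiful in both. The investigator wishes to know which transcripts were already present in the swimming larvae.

It is tempting to call fosab an artifact and hsp70l native. The second conclusion requires that cells on ice be transcriptionally silent. In fact, they can still mount a heat shock response and activate additional genes peculiar to cold. Equal abundance thus leaves the source of hsp70l open. The evidence is narrow, and the effect's size must be measured for each protocol.

Metabolic labeling provides that measurement. Replicate pools are dissociated in darkness for about 30 minutes with 10 mM 4-thiouridine. Other pools are dissociated without label, and a third set is labeled intact for the same time and homogenized. Alkylating the RNA with iodoacetamide causes incorporated label to appear as T-to-C changes. Once poor bases and genetic variants are excluded, each gene receives a score:

Labeling rate = T-to-C conversions / reference T bases sequenced.

Rates at least five standard deviations above the mean across genes merit comparison with the controls. Strong hsp70l labeling restricted to dissociated larvae indicates induction. Strong labeling in intact larvae as well may mean rapid turnover. Weak labeling is less decisive, because some new molecules go unmarked.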